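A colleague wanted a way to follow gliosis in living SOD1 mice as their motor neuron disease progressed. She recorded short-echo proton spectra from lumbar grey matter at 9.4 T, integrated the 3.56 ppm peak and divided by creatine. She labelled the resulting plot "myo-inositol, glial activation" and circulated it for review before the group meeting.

The label claims more than the integral can show. Glycine overlaps myo-inositol here and appears to supply most of the peak in mouse lumbar grey matter. Which compound changes in SOD1 mice needs checking, since the disease evidence comes from autoimmune inflammation.

The main repair is to replace integration with a sequence-matched fit containing both compounds, extended to 4.2 ppm. Credit myo-inositol with an increase only if its other resonances, including 4.06 ppm, rise too. Use consistently placed voxels with water linewidths within about 28 Hz, and check creatine's stability against water. Tabulate how many mice per group achieve Cramér-Rao bounds within about 15%. Myo-inositol may prove to be the unmeasurable component, in which case its change remains undetermined.

To verify the assignment, drop glycine and see whether residuals at 3.45–3.65 ppm deteriorate in cord but barely alter in hippocampal control spectra. Add phantoms and a few scans at about 30 ms echo time, where glycine outlasts myo-inositol.

Any claim of glial activation should await astrocyte and microglial staining.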